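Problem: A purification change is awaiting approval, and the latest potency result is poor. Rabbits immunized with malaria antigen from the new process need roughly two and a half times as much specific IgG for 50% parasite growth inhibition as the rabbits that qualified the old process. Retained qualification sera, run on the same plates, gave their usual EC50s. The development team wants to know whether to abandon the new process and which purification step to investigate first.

Diagnosis: The process has not yet been shown to be at fault. The retained sera argue against assay drift, but they come from another cohort. An unchanged vaccine can give two- to threefold different potency per microgram in different rabbit cohorts, and retesting carries that difference forward.

Action: Postpone the process decision. Randomize one batch of rabbits among old-process antigen, new-process antigen and negative controls. Use the qualification regimen, one facility and shared dosing and bleeding dates. Assay the animals individually on balanced plates, keeping retained sera as a separate group. Calculate the new-to-old geometric mean EC50 ratio and confidence interval from the fresh groups alone.

Interpretation: If the deficit persists, investigate purification. If the interval fits within a prespecified equivalence margin, potency supports the change. An interval too wide for either conclusion leaves the question open.

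Evidence on cohort shifts is limited. To check locally, compare the fresh old-process group with the retained sera. A gap, while those sera still reproduce their records, suggests a cohort or lot effect.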